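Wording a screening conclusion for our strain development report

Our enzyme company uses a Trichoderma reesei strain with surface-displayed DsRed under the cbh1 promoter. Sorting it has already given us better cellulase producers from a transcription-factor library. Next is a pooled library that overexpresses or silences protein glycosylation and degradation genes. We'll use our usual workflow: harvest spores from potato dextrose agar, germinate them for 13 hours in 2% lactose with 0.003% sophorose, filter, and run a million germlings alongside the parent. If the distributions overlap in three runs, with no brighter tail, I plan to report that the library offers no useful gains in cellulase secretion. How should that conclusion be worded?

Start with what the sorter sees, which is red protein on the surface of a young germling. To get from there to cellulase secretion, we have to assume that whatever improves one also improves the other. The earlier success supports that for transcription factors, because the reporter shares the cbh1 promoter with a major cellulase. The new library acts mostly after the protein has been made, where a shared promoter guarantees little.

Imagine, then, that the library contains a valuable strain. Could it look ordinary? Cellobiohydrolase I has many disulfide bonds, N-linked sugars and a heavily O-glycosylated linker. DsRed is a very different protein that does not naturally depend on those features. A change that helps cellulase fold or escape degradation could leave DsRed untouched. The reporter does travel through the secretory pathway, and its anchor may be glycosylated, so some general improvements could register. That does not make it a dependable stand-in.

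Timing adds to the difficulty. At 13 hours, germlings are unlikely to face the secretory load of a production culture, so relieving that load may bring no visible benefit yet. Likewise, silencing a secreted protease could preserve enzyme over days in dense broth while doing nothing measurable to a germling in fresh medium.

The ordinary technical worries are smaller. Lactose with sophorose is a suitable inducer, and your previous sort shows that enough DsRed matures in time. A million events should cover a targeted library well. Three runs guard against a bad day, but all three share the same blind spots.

As induction continues for days, far more protein crowds through the folding and glycosylation machinery, and a clone with spare capacity can pull ahead. Would DsRed show that advantage if we simply waited? It shares the pathway, so it might, but mature mycelium will not pass through a sorter, and digesting the wall could strip away the label.

Only experimental results speak to those doubts. Protoplasts made after about three days of induction tend to keep usable fluorescence, and sorting them can recover better secretors from libraries that looked ordinary as germlings. The evidence is thin, and timing is the likely explanation rather than a proven one. A small protoplast run beside the parent would show whether a bright tail appears.

Write: "No increase in surface DsRed was detected in 13-hour germlings. This stage may be too early to reveal glycosylation and degradation effects, so the library will be judged after longer induction." Then sort protoplasts from mycelium induced on cellulose for about 72 hours, alongside the parent. Because DsRed may not track cellulase, assay the selected clones' supernatants.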